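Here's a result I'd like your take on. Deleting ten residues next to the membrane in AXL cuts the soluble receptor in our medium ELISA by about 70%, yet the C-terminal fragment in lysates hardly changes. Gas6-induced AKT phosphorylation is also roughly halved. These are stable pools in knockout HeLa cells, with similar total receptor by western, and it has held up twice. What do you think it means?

My best bet is that the deletion really does reduce shedding, and the C-terminal fragment is a poor measure of it. AXL's fragment is rapidly processed by gamma-secretase, so its abundance reflects removal as well as production, and what you see may be a longer-lived pool unrelated to surface shedding. I wouldn't yet conclude that cleavage promotes signaling, because blocking AXL shedding usually increases surface receptor and signaling.

The first thing to check is whether less mutant reaches the surface, which could explain both the lower soluble AXL and the weaker AKT response despite similar totals. Run flow on live cells, detached with EDTA, and look at whether the mutant favors the lower, immature band on your western. Endo H sensitivity would confirm ER retention. Flow will also show whether the pools contain different proportions of expressing cells. If they differ, sort for matched surface levels and repeat.

If surface levels match, the shorter stalk may impair activation directly. Replace the ten residues with a linker of equal length, and measure phospho-AXL and phospho-AKT across a Gas6 titration, at about ten minutes in serum-starved cells. Restored signaling with shedding still low would point to spacing. Also treat wild-type cells with a metalloprotease inhibitor, such as 10 micromolar batimastat. If shedding falls but signaling holds, lost cleavage is unlikely to explain your mutant.

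To sort out the fragment, treat both pools with 10 micromolar DAPT for four to six hours, with and without batimastat, collecting medium and lysate from the same wells. Slower accumulation in the mutant supports reduced cleavage. Equal accumulation suggests that cleavage continues, either inside the cell or releasing a product your ELISA detects poorly. Blotting the medium with an antibody against the distal ectodomain will test the latter.

Include the parental knockout on that gel, since an unchanging band may simply be nonspecific. I'd do the flow and inhibitor experiments before making any new constructs.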